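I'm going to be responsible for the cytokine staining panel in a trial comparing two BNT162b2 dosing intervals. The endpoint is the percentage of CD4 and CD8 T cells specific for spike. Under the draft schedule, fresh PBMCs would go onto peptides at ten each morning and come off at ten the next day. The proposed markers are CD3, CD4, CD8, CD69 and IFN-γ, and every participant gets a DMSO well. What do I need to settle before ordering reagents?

The timing matters more than any antibody I choose. After 24 hours, most IFN-γ+ cells will be bystanders, among them MAIT, γδ T and NK cells, whose activation requires IFN-γ receptor signalling. I can't subtract them using DMSO, since they respond only when peptide is there. CD69 won't help either, as activated MAIT cells carry it. CD3 deals with NK cells, but the others could swell my endpoint.

So I want eight hours, when only conventional T cells are producing IFN-γ. I'll use 10^6 cells per well in 96-well U-bottom plates, S1 and S2 at 1 μg/ml each, and matched DMSO under 1% v/v. Brefeldin A (5 μg/ml) and monensin (2 μM) go in halfway through.

What if nobody can cover evenings? Then I'd buy TCRγδ, Vα7.2 and CD161 antibodies and drop TCRγδ+ cells and Vα7.2+ CD161-high cells from the CD3 gate before splitting CD4 from CD8. That is workable, though its advantage over plain gating is unproven.

I'll ask for an evening rota and rewrite the schedule with peptides at 10:00, inhibitors at 14:00 and harvest at 18:00.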